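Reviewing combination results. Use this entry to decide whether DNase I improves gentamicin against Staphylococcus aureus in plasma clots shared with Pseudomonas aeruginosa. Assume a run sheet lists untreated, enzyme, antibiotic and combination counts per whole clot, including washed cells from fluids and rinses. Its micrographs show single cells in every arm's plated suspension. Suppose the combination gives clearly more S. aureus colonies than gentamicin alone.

1. Compare the combination directly with gentamicin alone. An enzyme can distort this comparison when one arm is plated as clumps and another as separate cells, since either yields one colony. Here every arm is plated as single cells, so the counts are comparable without further dispersal.
2. Leave the enzyme-only shift unsubtracted, because removing it could erase real growth or survival.
3. Record the higher count as more surviving S. aureus, and conclude that DNase I does not help gentamicin against this species under these conditions.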